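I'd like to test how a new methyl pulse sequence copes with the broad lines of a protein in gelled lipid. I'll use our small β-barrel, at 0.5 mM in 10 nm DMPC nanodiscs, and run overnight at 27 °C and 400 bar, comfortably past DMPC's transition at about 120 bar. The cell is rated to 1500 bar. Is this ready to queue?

Your safety margin is measured from a figure that belongs to a different sample. When a figure is reused that way, the forecast leans toward the original case, however generous the margin looks. In worm gonads, for example, the customary speed of one row of nuclei per hour includes fast early movement. Used for the slower late region, it has nuclei passing a landmark that they have yet to reach.

Your landmark is gelation, and the 120 bar estimate leaves out the barrel. Loaded discs are known to reach it later, probably because the two lipid shells nearest the protein stay disordered to accommodate it. At 400 bar yours will be mostly fluid, so you could credit the sequence with sharp peaks that were never broadened in the first place.

Add 600–650 bar for the protein, which acts like roughly 10 °C of warming. That puts your midpoint near 750 bar. Before queuing, take one-dimensional proton spectra of this sample at 100 bar intervals, pausing 15 minutes at each, and find the sigmoidal fall in acyl-chain intensity. Set the overnight pressure beyond that fall, provisionally at 1200 bar.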